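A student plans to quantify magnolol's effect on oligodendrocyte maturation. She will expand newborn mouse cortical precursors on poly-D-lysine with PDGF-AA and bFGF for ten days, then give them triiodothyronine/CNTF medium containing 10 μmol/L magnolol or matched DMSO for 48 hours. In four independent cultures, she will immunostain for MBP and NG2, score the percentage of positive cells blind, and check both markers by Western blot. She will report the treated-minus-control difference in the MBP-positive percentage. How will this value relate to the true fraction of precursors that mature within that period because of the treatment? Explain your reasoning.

Let's follow one precursor. For ten days, PDGF-AA and bFGF keep it dividing and restrain differentiation. Then the mitogens disappear, and it meets triiodothyronine and CNTF, with or without magnolol. Over the next hours it may finish a division, begin differentiating or die from losing growth factor support. By 48 hours, if it committed early, it has lost much of its NG2 and made MBP, and fixation preserves that state. Its control counterpart experiences the same medium change and DMSO, so background maturation subtracts out.

Now we ask whether magnolol could change the denominator. If it killed precursors or slowed their division, the MBP-positive percentage would rise without any extra mature cells, and a Western blot loaded by equal protein would shift the same way. Let's size that with illustrative numbers. To turn 20% into 30%, we must go from 20 positive cells in 100 to 20 in about 67, selectively removing around 40% of the immature cells.

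That is a lot to ask here. Division is already slowing in both arms after mitogen withdrawal, leaving limited proliferation to suppress in two days. Magnolol can be toxic, but generally at several tens of micromolar, so selective killing on that scale at 10 μmol/L is unlikely. We would also see it as fewer nuclei per field in the images she is already counting.

Our cell might also have committed without yet making MBP. We would miss it, but she is asking about maturation within 48 hours, so leaving it out is appropriate. We simply cannot say whether magnolol raises the eventual yield or speeds up the same cells.

We should therefore expect her difference, in percentage points, to be a reasonable estimate of the net fraction that reaches the MBP-positive stage within 48 hours because of magnolol. She can report it as planned, with total cell counts alongside.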